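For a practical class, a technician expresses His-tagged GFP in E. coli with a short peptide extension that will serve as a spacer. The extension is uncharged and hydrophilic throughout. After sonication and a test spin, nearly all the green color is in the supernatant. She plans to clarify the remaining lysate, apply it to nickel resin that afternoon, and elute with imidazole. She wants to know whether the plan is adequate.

**When do soluble peptide fusions tend to escape nickel resin?**

Cationic or amphipathic peptides can cause poor capture, possibly by masking the tag. Overnight treatment of unclarified lysate with 0.2% sarkosyl can then help.

**Does this construct carry that risk?**

No. Its spacer has neither positive charge nor a hydrophobic face, so it gives no reason to add detergent or a long incubation.

**How should she proceed?**

She should clarify, load promptly, wash and elute with imidazole as planned, then check the fractions on a gel as usual.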